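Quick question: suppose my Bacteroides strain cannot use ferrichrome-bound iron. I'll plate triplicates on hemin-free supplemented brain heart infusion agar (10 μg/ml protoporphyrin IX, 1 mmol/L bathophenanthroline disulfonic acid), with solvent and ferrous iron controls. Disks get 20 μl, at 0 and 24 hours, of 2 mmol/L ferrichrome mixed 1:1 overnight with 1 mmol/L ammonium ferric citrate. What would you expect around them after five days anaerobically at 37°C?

I first want to know whether the disk delivers any iron that the strain could reach without using ferrichrome, since the solvent control would not account for leftover ferric citrate. Taking the ferrichrome as the iron-free form being loaded, the mixture contains 1 mmol/L siderophore and 0.5 mmol/L iron. Ferrichrome binds ferric iron one to one and far more tightly than citrate does, so a twofold excess and an overnight incubation should leave very little behind.

Even so, I can put a ceiling on it. The two applications deliver 20 nmol of iron in total, while each millilitre of agar contains 1,000 nmol of bathophenanthroline disulfonate, enough for about 330 nmol of ferrous iron. Any small citrate-bound remainder that becomes reduced in the anaerobic medium therefore meets a large excess of chelator. The same applies to iron slowly released by reduction of ferrichrome over five days. Loading would have to fail substantially, and the iron then escape that trap, to feed a visible halo.

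I also wonder whether the cells could grow on something else. Protoporphyrin IX supplies the ring for heme but no iron. Stored iron or hemin carried over with the inoculum might allow a few divisions, but that would give a faint haze across the plate, including around the solvent disk, so this background really does cancel in the comparison.

I would expect no zone of growth stimulation around the ferrichrome disks, which should look like the solvent controls. The ferrous iron control should support growth, provided its dose is enough to overcome the chelator locally, and will probably show a red zone of iron-chelator complex. A faint pink tint near a ferrichrome disk would indicate trapped iron and should not be scored as growth.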